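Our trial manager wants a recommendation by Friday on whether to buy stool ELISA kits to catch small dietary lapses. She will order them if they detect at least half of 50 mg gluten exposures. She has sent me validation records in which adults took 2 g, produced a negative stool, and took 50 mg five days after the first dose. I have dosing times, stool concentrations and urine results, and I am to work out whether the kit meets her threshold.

A quick tally of positives after the second dose could approve a kit that misses most small lapses. Peptides from 2 g can disappear for several days and return a week or more after ingestion, at concentrations resembling a new 50 mg exposure. The negative stool therefore gives me no assurance that the first dose was gone.

First, I will check whether every bowel movement was collected, homogenised and tested in at least two aliquots. The urine results may flag unplanned gluten, though they can miss small amounts.

Next comes the deciding step, which is timing each positive from both doses. My working windows are 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. I can attribute a positive only if it fits just one. Anyone whose positives after the small dose all fit both gets "indeterminate, possible carryover", meaning that the timing suits the new dose but delayed excretion cannot be excluded.

Then I will calculate the rate twice, counting those people as detected and as undetected. Here the small dose's window covers days 5.5–8 for everyone, so I must say that the design cannot isolate it.

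To estimate the true rate p, I need people given only 2 g, with the same negative-stool requirement and sampling times. If their positivity is c and ours is q, independence gives q = p + (1 − p)c, so p = (q − c)/(1 − c). Hypothetically, q = 0.55 and c = 0.25 would give p = 0.40, reversing the purchase decision.

I will recommend obtaining those controls or repeating the validation with 50 mg first, about four days before any larger dose. A repeat needs more than a week off gluten beforehand, plus negative stools. Two weeks is cautious but untested. My windows rest on sparse capsule data and may differ with ordinary food, children or coeliac disease, so we should check them in our intended population.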